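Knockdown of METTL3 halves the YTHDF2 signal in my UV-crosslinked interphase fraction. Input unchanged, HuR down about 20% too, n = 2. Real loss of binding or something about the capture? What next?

Probably real, since YTHDF2 binds the m6A that METTL3 deposits. HuR's dip could reflect lower recovery or biology, and normalising to it still leaves a drop of nearly 40%, though n = 2 is provisional.

I'd run three fresh replicates, irradiating pairs together and including no-UV controls, and check these:

- Measure interphase RNA after proteinase K, and blot another binder such as PTBP1. If both fall with HuR, match cell numbers and normalise to the control binders, since RNA recovery need not track protein recovery.
- Run a dilution series to confirm that the blot is linear. If bands are too faint, 0.1% formaldehyde for 10 minutes can capture more protein than UV, but may include indirect partners.
- Confirm that m6A falls in poly(A) RNA, since rRNA masks changes.

If the drop holds, try the METTL3 inhibitor STM2457 or rescue with wild-type versus catalytically dead METTL3. If capture stays variable, use YTHDF2 CLIP-qPCR on known targets, normalised to input.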